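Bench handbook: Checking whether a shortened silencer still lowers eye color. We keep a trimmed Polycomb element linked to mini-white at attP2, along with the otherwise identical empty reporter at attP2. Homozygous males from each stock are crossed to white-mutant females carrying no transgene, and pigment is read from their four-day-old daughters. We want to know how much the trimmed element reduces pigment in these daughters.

Extra normalization is needed when homozygotes are compared with heterozygotes, because mini-white alone can far more than double between them and mask pairing-sensitive silencing. Here every daughter inherits a single reporter from her father. No comparison between zygosities is involved, so the ordinary ratio to the control is correct.

1. Raise both crosses under the same conditions, so that differences in rearing do not alter eye color.
2. Prepare replicate extracts of 30 to 50 heads from each cross, which gives pale samples enough signal.
3. Subtract the assay background, and note any samples close to it, because small denominators make ratios unstable.
4. Divide mean pigment from the empty reporter by mean pigment from the trimmed element, with uncertainty from both. Site and copy number already match, so no further correction is required. A value above 1 shows repression, and a value of 2 would mean that pigment is halved.
5. Report both means and their ratio as single-copy repression in adult eyes at attP2, since that is what these crosses measure.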